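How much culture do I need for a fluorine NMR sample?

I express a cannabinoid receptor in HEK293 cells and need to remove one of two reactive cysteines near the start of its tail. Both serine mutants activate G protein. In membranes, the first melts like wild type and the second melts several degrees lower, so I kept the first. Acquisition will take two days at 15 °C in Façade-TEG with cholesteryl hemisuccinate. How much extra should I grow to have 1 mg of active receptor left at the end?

Best answer: The volume depends on survival in detergent, which you haven't measured, and you may have dropped the better mutant.

Tail cysteines often carry palmitate. Losing it can look harmless in membranes yet badly destabilize purified receptor, possibly because it anchors the tail in the micelle. Meanwhile, a mutant that melts early in membranes can purify almost as stable as wild type. The evidence comes from one receptor, so check yours as follows.

1. Purify wild type and both mutants at small scale into your NMR detergent, matching ligand and cholesteryl hemisuccinate concentrations. Each G protein activation reaction needs only about 20 ng.

2. Heat them at 40–42 °C, adjusting until wild type decays measurably, and move timed aliquots onto ice. Calculate retained activity as A(t)/A(0), where A is background-subtracted activity. A ramp of 1 °C per minute gives a second comparison. Choose from these results even if the membranes disagree.

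3. Locate palmitate by tandem mass spectrometry of all three proteins, since neither position nor membrane melting identifies the site. Skip reduction and alkylation, because reductants can cleave the thioester. Digest with trypsin, chymotrypsin or both, and search for an added 238.23 Da on cysteine. Acylation is labile and often partial, so a missing signal proves little. Aim to keep the acylated cysteine and remove the other.

4. Preserve the N-terminal glycans, whose loss can add to the damage. To test their contribution, compare PNGase F-treated and mock-treated samples of wild type and the acylation mutant.

5. Hold your chosen construct at 15 °C for two days and measure the fraction of activity remaining, f.

Your culture volume in liters is then 1 mg divided by (f × Y), where Y is that construct's yield of active, labeled receptor in mg per liter.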